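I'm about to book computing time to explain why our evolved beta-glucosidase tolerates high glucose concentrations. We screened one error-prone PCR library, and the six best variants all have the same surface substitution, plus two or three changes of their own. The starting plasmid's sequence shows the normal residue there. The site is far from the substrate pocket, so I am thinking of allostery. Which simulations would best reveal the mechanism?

First establish that there is an effect to simulate. Your six variants could descend from a trace plasmid variant that became abundant while the library was being made. That would explain both the common substitution and the differing extras, without any contribution to glucose tolerance. Reading the bulk plasmid again would not exclude it.

Go back to the stock frozen before screening and sequence four or so clones picked blindly under plasmid selection alone. Finding the surface substitution there makes it probable library background. A silent change that always travels with it would also point to one ancestor. Finding no carriers argues against dominance, but so small a sample cannot show that it was rare.

Next, make the single mutant from a clonally pure, sequenced parent, and measure glucose inhibition for both using fresh transformants. Do likewise for the other changes, starting with any that cluster, and pair them with the surface substitution if they do nothing alone.

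Then simulate the parent against whichever mutant reproduces the tolerance. Even a neutral substitution can yield trajectories that invite a convincing story.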